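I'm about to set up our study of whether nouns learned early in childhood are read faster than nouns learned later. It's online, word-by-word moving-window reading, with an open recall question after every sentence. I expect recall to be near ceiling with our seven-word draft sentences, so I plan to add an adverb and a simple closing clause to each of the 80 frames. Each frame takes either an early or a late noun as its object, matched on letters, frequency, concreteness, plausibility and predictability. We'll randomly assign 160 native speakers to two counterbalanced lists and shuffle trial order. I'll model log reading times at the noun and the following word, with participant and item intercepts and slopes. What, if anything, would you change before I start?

The outcome here is reading time, so recall near ceiling doesn't trouble me. The question mainly keeps people attentive, and high accuracy leaves more usable trials. The added words have a different benefit, though. In a seven-word sentence the object probably falls at or near the end, where readers pause, and a closing clause moves that pause away from the measurement.

My inclination is therefore to run the study as planned. If it gave a misleading answer despite careful execution, I would first suspect that longer sentences and open recall had encouraged people to memorize, tapping at a steady rhythm and postponing their processing until the end. A small lexical effect could then disappear.

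But an adverb and a simple clause should bring these sentences to only about twelve words, which native speakers can usually retain through meaning. They must still recognize the noun to recall it, and measuring the following word allows for a short delay. I expect some extra noise at worst.

Could the additions create a false difference? Both nouns appear in the same frame, so the surrounding words are controlled. An adverb before the object could make one noun more predictable than its partner, but anything placed afterwards cannot alter expectations for it. Length, frequency and concreteness, the most obvious rivals to acquisition age, are already matched.

Online timing error should fall equally on both conditions, and shuffling spreads practice effects across them. With forty trials per condition from each of 160 readers, I expect reasonable sensitivity, while the random slopes allow for the effect varying across people and frames.

I would go ahead with the lengthened sentences and the planned analysis. My one precaution, while writing the additions, would be to put an adverb that suits both nouns directly after the object and continue into the closing clause without punctuation. I am fairly confident that this is a sound test, though the effect itself may be small.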